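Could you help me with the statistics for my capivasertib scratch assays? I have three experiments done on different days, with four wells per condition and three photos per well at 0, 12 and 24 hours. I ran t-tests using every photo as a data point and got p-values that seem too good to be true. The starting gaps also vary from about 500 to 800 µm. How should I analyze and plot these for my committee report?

Your n is three experiments. Photos and wells aren't independent biological replicates, so counting them made the p-values too small.

1. Measure gap area and divide by image length along the scratch to get mean width.
2. Subtract each later width from that field's starting width. Report micrometers closed, because percent closure makes narrow scratches look faster.
3. Average photos within wells, then wells within each experiment.
4. Use a paired t-test at one primary time point, before any gaps close. For several doses, use ANOVA blocked by experiment with Dunnett's test.
5. Plot distance against time, showing the three experiment means colored by day, and report the difference with its 95% confidence interval.

Check that starting widths are similar between treatments, and call the outcome wound closure, since capivasertib can also slow proliferation.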